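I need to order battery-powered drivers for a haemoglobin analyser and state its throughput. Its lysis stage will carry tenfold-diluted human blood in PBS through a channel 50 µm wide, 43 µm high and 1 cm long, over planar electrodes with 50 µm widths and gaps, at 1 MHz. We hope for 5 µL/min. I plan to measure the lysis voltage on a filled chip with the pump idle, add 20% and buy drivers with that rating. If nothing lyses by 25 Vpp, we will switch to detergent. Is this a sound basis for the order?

No. Both the order and the throughput depend on the voltage needed while blood is moving, and your test doesn't measure it. With the pump idle, red cells can come to rest on the electrode centres and survive in a chip that lyses them under flow. Support for this is thin, but it could send you to detergent needlessly. Even if you did get a threshold, a fixed 20% would not tell you what speed it supports, because the required voltage rises with speed.

Your target is about 39 mm/s. In this geometry, expect 20 Vpp to give visually complete lysis up to roughly 50 mm/s, with as little as 16 Vpp sufficing at slow flow. Try 16, 18 and 20 Vpp at 1, 3, 5 and 6 µL/min.

1. Start each run with 10 seconds of unpowered pumping, and verify that whole cells exit.
2. Energise the electrodes while filming the widened inlet and outlet in the same view at 30 frames per second.
3. Record a pass if the outlet loses its moving cells while the inlet still receives them. Allow about 20 seconds, because clearing can take longer at higher speed.
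4. Log outlet temperature with a calibrated sensor, and stop well short of 55 °C, at which heat alone ruptures the cells. An uncooled chip can get there within a minute, so your analyser may need cooling.
5. Cut the power, see that cells reappear and cool the chip before the next combination.

Your analyser needs complete lysis, and an empty outlet could hide trapping. At the chosen setting, count effluent cells, including a power-off flush. If you want an idle-pump test for production, first compare it with a flowing run, giving each 20 seconds, fresh sample and the same voltage and starting temperature.

Hold the order until you have this map. Then buy drivers with headroom above the voltage that clears 5 µL/min, and quote only a throughput that you have verified.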